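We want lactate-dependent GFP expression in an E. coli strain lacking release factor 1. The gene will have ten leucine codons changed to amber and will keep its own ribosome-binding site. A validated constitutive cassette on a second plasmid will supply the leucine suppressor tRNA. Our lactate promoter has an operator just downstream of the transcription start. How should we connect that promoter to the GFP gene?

Ten stops would ordinarily raise fears of premature termination, but your host lacks the factor that terminates at amber codons.

The operator's position does mean that it will be copied into RNA. That matters when the RNA needs an exact 5′ end: left on a suppressor tRNA, this extension can destroy activity despite RNase P, and a hammerhead ribozyme cutting just before the tRNA's first nucleotide restores it. For that failure to occur, however, operator and tRNA must share a transcript. Your suppressor comes from another plasmid, and the operator will merely lie in the untranslated region of an mRNA, as it does in many expression vectors.

Use an ordinary transcriptional fusion. Keep the operator at its normal position, follow it with the ribosome-binding site, GFP and a terminator, and use the suppressor cassette as it is.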